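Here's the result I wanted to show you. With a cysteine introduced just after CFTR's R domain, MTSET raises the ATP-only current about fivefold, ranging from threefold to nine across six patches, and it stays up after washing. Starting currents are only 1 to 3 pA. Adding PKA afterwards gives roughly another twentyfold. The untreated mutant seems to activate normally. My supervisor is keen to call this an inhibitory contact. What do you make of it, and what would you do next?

It looks like a real effect, but it may not come from your cysteine. Cytoplasmic MTSET can double or triple CFTR current without an introduced cysteine, even in the C832A background, and the rise survives washing. Your range overlaps that. This varies between labs, so first run the same protocol on your parent construct, and call the site responsive only if its increase is significantly larger.

Even then, the adduct could disrupt an inhibitory interaction or create a favorable one. With another twentyfold from PKA, the modified channels reach only about 5% of their final current, so most of the phosphorylation requirement remains.

I wouldn't interpret the threefold to ninefold spread, because a little leak matters greatly at 1 to 3 pA. Define the baseline with ATP removal and CFTRinh-172, and also compare mutant and parent currents as a fraction of each patch's PKA-activated maximum, which roughly cancels general potentiation.

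Run an alanine or serine substitution too, looking for activity before MTSET as well as after. Check that 5 to 10 mM DTT reverses the effect. Pretreat some patches with DTT too, as introduced cysteines can arrive already oxidized.

If your mutant exceeds the parent, apply MTSET after phosphatase treatment, with PKI present. Your ATP-only current may come from residual phosphorylation. If the increase survives, it probably reflects phosphorylation-independent opening. If it disappears, you are more likely potentiating partly phosphorylated channels. Also apply MTSET after full PKA activation, washing out any DTT from the kinase first. Background stimulation can occur here too, so an excess over the parent only before PKA would fit relief of inhibition, although an open probability ceiling would do the same.

Next, compare a neutral reagent such as MTSACE, again alongside the parent, plus lysine and glutamate substitutions. Avoid MTSES unless your parent tolerates it, since it can irreversibly inhibit even C832A. Opposite effects of opposite charges suggest electrostatics, while similar stimulation regardless of charge suggests bulk. Patches with few channels will show whether openings become more frequent or longer.

To claim a contact, you'd want a partner, supported by mutant cycles or crosslinking. Losing the excess effect when the R domain is deleted would be a useful intermediate step. For now, I'd write that “MTSET increases this mutant's ATP-dependent current without added PKA, but site specificity remains untested.”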